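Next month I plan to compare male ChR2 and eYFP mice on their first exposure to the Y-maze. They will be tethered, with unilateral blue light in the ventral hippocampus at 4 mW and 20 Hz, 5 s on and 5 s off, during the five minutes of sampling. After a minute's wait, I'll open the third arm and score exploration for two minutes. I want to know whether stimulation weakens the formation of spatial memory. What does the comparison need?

The case that would worry me is light running through the delay and test of a repeat session. There, even mice without opsin fall to chance, probably on account of the light, and no deficit can show.

My mice will be new to the maze, and their light ends with the sample phase. With this first-session protocol, controls keep enough preference to reveal a deficit. Whether the other schedule fails through its lighting or through retesting, mine involves neither condition, so I have no reason to add a separate laser-on versus laser-off pilot. A control baseline from this same protocol is a fair basis for my power calculation.

I'll give both groups identical light, counterbalance the blocked arm and score blind. Each mouse's score will be its novel-arm time as a percentage of time in both goal arms. As usual, I'll test the eYFP group against 50% and then compare the groups, reading a lower ChR2 score as an effect on encoding. I'm scheduling the experiment as designed.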